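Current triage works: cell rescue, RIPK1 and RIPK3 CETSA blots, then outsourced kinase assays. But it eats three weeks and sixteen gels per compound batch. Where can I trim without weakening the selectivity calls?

Drop the RIPK3 CETSA first, unless you have a control that reproducibly shifts it. Even GSK′872 can bind without shifting endogenous RIPK3, so an unchanged curve can make a dual inhibitor look RIPK1-selective.

For RIPK1, replace full melting curves with one temperature. From your existing DMSO curves, choose the point where about 20 to 30% stays soluble. Test compounds at one concentration, around ten times the rescue EC50 if nontoxic, in duplicate. This should bring you to roughly four gels.

Keep unheated DMSO, heated DMSO and a reference stabilizer (Nec-1s for mouse, GSK′481 for human) on every gel. Save full curves for finalists and conflicting results.

To cut the waiting, ship compounds for kinase assays as soon as rescue is confirmed and run CETSA while they are away. If the vendor is still the bottleneck, in-house ADP-Glo with ATP near each enzyme's Km takes a day or two once established. Only leads need a broad outsourced panel.

Keep biochemical IC50s for both kinases, because they carry the selectivity call, and accept a RIPK3 negative only if 1 µM GSK′872 inhibits in the same run. Shift sizes aren't comparable between proteins, and a missing shift doesn't exclude binding. Compound-only wells on the rescue plate are also worthwhile, since RIPK3 inhibitors can trigger apoptosis.

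Before switching, reanalyze two old batches using only the chosen RIPK1 lanes and the IC50s. If the calls hold, go ahead, and if weak binders disappear, add a second temperature.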